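When nearby sequences in an enhancer hold a repressor in check, mutating one transcription factor's binding sites at a time hides the repression, and those sequences look like essential activator sites. This happens in early Drosophila embryos with reporters of the even-skipped enhancer that drives stripes 2 and 7. Mutating its predicted Caudal sites abolishes stripe 2, though not stripe 7, and mutating its Hunchback sites slightly weakens stripe 2. Yet mutating both brings that stripe back. Assigning roles from stripe 2 levels in single mutants gives you two activators and misses Hunchback's ability to silence the stripe.

The sequences at the Caudal sites prevent Hunchback from repressing through its own sites, an arrangement called counter-repression. While those sequences are intact, removing Hunchback sites has little repression to relieve. Once they are mutated, Hunchback silences the stripe. Lost expression therefore cannot tell you whether you removed an activator or released a repressor, and nearly unchanged expression does not rule out a repressor.

Make the double mutant before assigning either role. Sensible candidates for the second mutation are sites for factors that are present in the same cells and repress elsewhere. Compare the wild type, both single mutants and the double at the same genomic insertion site. Infer counter-repression if the second mutation restores the lost expression but does not increase that expression in the otherwise intact enhancer. Rescue alone is not enough, because removing an ordinary repressor's sites can also bring expression back.

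This comparison gives only a partial answer. It does not exclude an additional activating role for either factor, and a lack of rescue leaves both activation and a different repressor possible. The restored stripe 2 also extends farther anteriorly than normal, probably in part because the Caudal-site mutations damage an overlapping site for another repressor, Giant. Attribute the blocking role to the mutated sequences, since endogenous stripe 2 persists in embryos mutant for caudal and it isn't established that Caudal protein is the blocker.

How far this extends to other factor pairs, other enhancers or the endogenous locus isn't established. A single mutant is enough to reveal repression when it expands expression, as losing Hunchback sites expands stripe 3 in the separate enhancer for stripes 3 and 7. When a mutation abolishes expression, however, describe those sites as required for expression, and build the double mutant with a candidate repressor's sites before calling them activating.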